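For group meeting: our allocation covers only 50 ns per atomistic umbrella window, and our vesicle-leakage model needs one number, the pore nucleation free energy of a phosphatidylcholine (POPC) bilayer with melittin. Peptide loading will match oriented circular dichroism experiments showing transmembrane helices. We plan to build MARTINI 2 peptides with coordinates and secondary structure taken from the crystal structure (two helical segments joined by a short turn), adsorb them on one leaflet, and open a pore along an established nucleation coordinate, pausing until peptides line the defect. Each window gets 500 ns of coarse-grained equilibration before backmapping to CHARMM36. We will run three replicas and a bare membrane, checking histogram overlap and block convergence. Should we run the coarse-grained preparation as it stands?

With only 50 ns per window, CHARMM36 can relax side chains and local lipid packing, but it probably won't reorganise peptides around a pore. So whatever MARTINI hands over largely determines your number. Its pore energetics worry me less, since you recompute those atomistically, and pausing for peptides to line the defect addresses slow recruitment. Adsorption on one leaflet also matches peptide arriving from outside a vesicle.

What about the peptide's shape, though? Taking secondary structure from a crystal works well for a folded protein, where tertiary packing, usually backed by an elastic network, holds the helices in place. Melittin crystallises as a tetramer, and your monomers lose that support. In MARTINI 2, the assignment also fixes the backbone's bonded terms and polarity. Labelling the middle as a turn makes it more flexible and more polar than helix for the whole run, and it can never refold.

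That leaves two rods on a hinge, with 500 ns to fold into a U or drape over the pore rim. Real melittin does bend near its proline, but your dichroism indicates transmembrane helices at this loading, and matching the loading doesn't enforce that geometry. A doubled-over peptide would count as lining the defect while stabilising it differently from one that spans it. Labs have had mixed results on whether the hinge really traps peptides this way and shifts the free energy.

Would the checks notice? I wouldn't expect so. Histograms can overlap and blocks can agree within one trapped conformation, all three replicas share the topology, and the bare membrane has no peptide to get wrong.

So I'd change the preparation first. Assign a continuous helix through the turn, keeping the crystal coordinates, and leave the atomistic peptides unrestrained so the local kink can relax. Before spending the allocation on backmapped windows, confirm that the pore-lining peptides in the open-pore windows are extended and span the bilayer.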